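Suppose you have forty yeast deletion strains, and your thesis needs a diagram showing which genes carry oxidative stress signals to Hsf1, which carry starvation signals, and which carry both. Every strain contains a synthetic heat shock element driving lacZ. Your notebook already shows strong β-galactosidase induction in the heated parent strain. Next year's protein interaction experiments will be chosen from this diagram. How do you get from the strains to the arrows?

Most people would run all forty with lacZ, then keep whatever a native target confirms. But you can only lose a response that you could see in the first place. HSE-lacZ may show peroxide clearly and starvation hardly at all. Hsp26-GFP and Btn2-GFP may show starvation and miss peroxide. All three look excellent with heat. Demand agreement, and you could erase both branches of your diagram.

So put both reporter types into every background, using separate strains. Before scoring mutants, try each reporter with each stress in wild type at OD600 0.2 to 0.8. Titrate peroxide into the millimolar range, and compare 0.05% with 2% glucose over several hours. Calculate treated signal over mock signal. Whichever reporters rise reproducibly become your readouts for that stress, even if the others stay flat. The evidence for this split is limited and labs disagree, so let your pilot decide.

Now score the deletions. When a response disappears, show that a second stress still induces that reporter. Finally, mutate the promoter's heat shock elements before drawing any arrow to Hsf1.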